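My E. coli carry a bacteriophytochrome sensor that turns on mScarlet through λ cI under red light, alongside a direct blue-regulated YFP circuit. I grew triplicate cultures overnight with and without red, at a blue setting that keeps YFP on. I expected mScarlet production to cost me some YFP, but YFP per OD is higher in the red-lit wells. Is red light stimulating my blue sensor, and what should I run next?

Suspect the wells without red first. Their mScarlet is off because cI is high, and cI can lower a neighboring circuit without any designed target there. Red removes that repressor, so YFP can rise despite the added burden.

Calculate background-corrected YFP per OD with red divided by the same without red. Then repeat with the inverter removed. If the ratio falls to about one, the inverter is implicated over direct stimulation, although the control does not match protein load. This explanation has limited evidence behind it, so run that comparison before concluding.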